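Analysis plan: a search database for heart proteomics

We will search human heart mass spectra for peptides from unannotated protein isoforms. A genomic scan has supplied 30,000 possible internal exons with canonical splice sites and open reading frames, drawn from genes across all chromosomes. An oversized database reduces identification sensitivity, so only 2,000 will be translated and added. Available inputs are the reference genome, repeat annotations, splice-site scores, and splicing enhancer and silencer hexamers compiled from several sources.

Entries should be selected by how sharply their motif coverage differs from that of their adjacent introns. Genuine exons tend to be local peaks of enhancers and local troughs of silencers, a pattern that most pseudo-exons lack. Selection on internal density would admit unspliced segments from uniformly favorable regions and drop genuine exons from unfavorable ones. The search cannot identify a peptide that we have left out.

Sequence preparation. We will extract three sense-strand segments per candidate: the exon less 3 nucleotides at each end, upstream intronic positions −120 to −21, and downstream intronic positions +7 to +106. The gaps exclude compositionally biased splice signals. Exons below 46 nucleotides and introns below 126 will be flagged because performance there is unknown.

Scoring. Each segment will be scanned alone, and each position recorded as covered or uncovered regardless of overlaps. De will be the exonic proportion covered and Di the proportion across the pooled flanks. Enhancers and silencers will each receive the value (De − Di) / max(De, Di), defined as zero when both proportions are zero.

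Calibration. We expect annotated exons to center near +0.25 for enhancers and −0.4 for silencers, and repeat-free pseudo-exons with good splice sites near zero. Large departures will prompt a review of strands and coordinates. Cross-validation of thresholds will begin at +0.14 and −0.22. Antisense Alu candidates will be calibrated against Alu pseudo-exons, since the repeat is low in silencers whether spliced or not.

Selection. We will fit a logistic regression to the two contrasts and splice-site strength. Its benefit is not established, so we will compare it with the single contrasts and exon-only scores on held-out examples before choosing the 2,000 entries.

Interpretation. Discrimination will be moderate, with an area under the ROC curve of about three quarters for either contrast. Recently evolved and seldom included exons will be underrepresented, and any isoform claim will require peptide evidence.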